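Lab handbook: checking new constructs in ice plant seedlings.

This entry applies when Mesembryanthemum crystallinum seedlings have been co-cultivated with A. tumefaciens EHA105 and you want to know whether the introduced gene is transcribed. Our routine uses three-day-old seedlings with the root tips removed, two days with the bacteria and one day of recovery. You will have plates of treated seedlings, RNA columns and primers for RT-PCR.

The RT-PCR signal arises from those plant cells that receive and transcribe the T-DNA. Here they lie mainly in the cotyledons. Root wounding improves the transformation rate, yet roots themselves show no detectable GUS staining.

1. Stain a parallel batch of whole seedlings given intron-containing GUS. Bacteria cannot splice it, so it locates plant expression. The organ pattern has limited support and needs remapping for other plants, strains or delivery methods.
2. Set seedlings per pool to target mass divided by the mass of one cotyledon pair, keeping within column capacity. Allow for about a quarter of the seedlings contributing no expressing cotyledons.
3. Harvest cotyledons alone, because sampling at the wound risks a false negative and including other organs probably dilutes the transcript.
4. Blot and freeze the tissue at once to preserve the RNA.
5. Run a plant reference to check the cDNA, a no-RT control to reveal DNA carryover and a plasmid control to check the primers.
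6. If only the reference amplifies from cDNA, consult the stained batch first, because delivery may have failed.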